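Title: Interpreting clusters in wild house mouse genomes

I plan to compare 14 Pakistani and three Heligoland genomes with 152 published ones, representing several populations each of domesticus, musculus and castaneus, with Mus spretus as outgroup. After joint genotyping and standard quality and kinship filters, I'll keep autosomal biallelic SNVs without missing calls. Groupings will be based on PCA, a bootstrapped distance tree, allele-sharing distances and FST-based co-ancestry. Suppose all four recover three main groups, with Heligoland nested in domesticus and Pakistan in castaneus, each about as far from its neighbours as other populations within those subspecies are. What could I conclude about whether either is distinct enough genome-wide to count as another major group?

These methods work best on reasonably sampled, outbreeding populations, so the first question is whether three island mice fit their assumptions. A small founder population can drift strongly, raising FST, lengthening branches and sometimes claiming its own principal component. That would tend to exaggerate Heligoland's distinctness, however, and you are supposing that it still looks like an ordinary domesticus population. Small samples can also be underrepresented on the leading components, but individual allele-sharing distances do not depend on group size, and a subspecies-level split would be evident in even three genomes.

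A tree also assumes branching descent, whereas house mice exchange genes, and castaneus contains considerable diversity. Either population could carry introgressed segments while nesting within one subspecies. To conceal another major group, though, divergent ancestry would have to occupy much of the genome, and that should increase distances or displace the samples in the PCA. Your four analyses share the same genotypes, so they are not independent confirmations, but their agreement shows that the grouping is not a product of forcing a tree on the data.

Finally, requiring complete calls favours regions that map well in every sample, including spretus, and discards some rapidly diverging sequence. This can compress absolute distances. It would have to erase the divergence of your new populations selectively to mislead you, which is implausible when the same sites clearly resolve the three established subspecies.

You could conclude that neither population is distinct enough across the autosomes to count as another major group. Heligoland belongs within domesticus and your Pakistani mice within castaneus, with differentiation typical of populations within those subspecies. That conclusion leaves room for local adaptation, limited introgression and different mitochondrial or sex-chromosome histories, and it applies to the localities sampled rather than to every mouse population in Pakistan.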